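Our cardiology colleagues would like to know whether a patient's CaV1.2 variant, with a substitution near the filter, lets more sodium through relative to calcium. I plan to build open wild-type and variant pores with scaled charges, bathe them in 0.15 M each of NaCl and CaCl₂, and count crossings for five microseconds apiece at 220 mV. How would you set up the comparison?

In this kind of model, CaV1's calcium preference falls from tens to one at 100 mV to about even at 200 mV. At your voltage, wild type could look just as leaky as a defective variant. Match both systems at 100 mV, calculated as charge-scaling factor times input field times box height. Five microseconds may yield no wild-type sodium crossings, so budget many tens each. Compare the Ca²⁺:Na⁺ ratios with confidence intervals, and call the variant leakier in the model only if its ratio is clearly lower at that matched voltage.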